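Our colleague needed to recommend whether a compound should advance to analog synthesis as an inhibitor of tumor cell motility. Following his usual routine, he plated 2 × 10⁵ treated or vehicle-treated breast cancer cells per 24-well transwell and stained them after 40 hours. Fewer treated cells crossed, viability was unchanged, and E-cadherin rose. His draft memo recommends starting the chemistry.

The recommendation is premature. Higher E-cadherin could keep crowded cells bound together above the membrane, concealing unchanged or even increased motility. He should rerun both groups at about 2 × 10⁴ cells, alongside 2 × 10⁵, and fix as soon as migration is countable, before a doubling and while the sparse cells remain mostly single. If few cross, he should count entire membranes and add inserts. Comparing treated-to-vehicle ratios at the same time will show whether density matters. The inhibition may be real, but synthesis should wait until it holds in sparse cells.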